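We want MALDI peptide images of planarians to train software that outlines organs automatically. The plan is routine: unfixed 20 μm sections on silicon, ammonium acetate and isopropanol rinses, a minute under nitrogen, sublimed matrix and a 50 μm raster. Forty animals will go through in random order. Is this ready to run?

One step evaporates solvent out of a delicate solid whose outlines are your data. Liquid withdrawing through tiny spaces exerts strong suction, which can pull such solids apart. This is the likely reason that rinsed planarian sections crack under nitrogen. Your software could learn the fissures as organ boundaries, so I would change that step first.

A desiccator cracks them too, and 50 μm pixels won't hide it. Borrow a critical point dryer from an electron microscopy facility, and transfer the sections wet from the last rinse into enough isopropanol to cover them. Exchange it for liquid CO₂ with a 4 min purge, longer if solvent remains. Hold above 1200 psi and 31 °C for 4 min, then release the pressure slowly with the chamber warm. Cracking is minimized, and neuropeptides still map to the ganglia. Compare photographs from before rinsing and after drying, and exclude damaged regions from the training set.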